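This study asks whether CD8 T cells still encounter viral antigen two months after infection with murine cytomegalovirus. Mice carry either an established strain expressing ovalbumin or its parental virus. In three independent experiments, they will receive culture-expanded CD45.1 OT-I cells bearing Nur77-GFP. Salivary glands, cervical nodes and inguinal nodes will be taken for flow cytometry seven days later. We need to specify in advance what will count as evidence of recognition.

The primary endpoint will be division-dye dilution in excess of that in parental-infected mice. GFP will be secondary, because expanded cells can show the same reporter level after a week in a chronically infected host whether or not antigen is present, even while their division differs severalfold. Evidence for this is limited to one parasite model, and the cause is unknown. We will therefore interpret GFP only if it separates our two infections.

1. Both groups will be infected on the same day within each experiment. Uninfected mice cannot replace the parental group, since they lack the inflammation that can drive bystander division.
2. After expansion, cells will be rested, sampled for starting GFP and labelled with CellTrace Violet immediately before intravenous transfer.
3. On day seven, the glands and each node type will be processed separately.
4. Donors will be identified by CD45.1, so that cells which have lost their dye are retained. Unlabelled host CD8 cells will define the fully diluted gate.
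5. Each sample will be scored as F = 100 × fully diluted donors / all donors.
6. For each node type, we will estimate mean F with the ovalbumin virus minus mean F with the parental virus, including experiment as a block. A reproducibly positive difference will establish antigen-dependent stimulation, even if GFP is identical.

As a check, we will look for fully diluted donors accumulating in the glands only when ovalbumin is present. Extensive dilution in parental recipients would suggest culture-driven or bystander proliferation.

Inguinal nodes will be treated as test samples, however little viral DNA they contain. Antigen may outlast local infection, and divided cells can recirculate.

We will report F as a property of recovered cells, since it does not measure the share of injected cells that responded. Locating recognition would require an earlier harvest or blockade of node egress after homing.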